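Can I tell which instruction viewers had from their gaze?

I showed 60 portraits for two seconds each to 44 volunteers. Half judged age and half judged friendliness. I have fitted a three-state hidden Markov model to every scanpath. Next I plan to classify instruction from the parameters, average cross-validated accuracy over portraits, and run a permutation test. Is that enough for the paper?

You could announce an effect that disappears when someone reruns your script. These fits start from random values, and the seed can decide significance even after averaging over portraits. Permuting labels leaves the fits untouched, so it cannot warn you.

1. List at least ten seeds in advance. Refit every model under each, with three consistently ordered states.
2. Cross-validate each portrait under each seed, learning scaling, principal components and the classifier from training viewers only. Scale both groups together and start with one component.
3. Reassign instructions among volunteers about 2,000 times, repeating step 2. Shuffled accuracy should average near 50%. If it is much higher, look for leakage, which extra features amplify.
4. Publish every seed's mean accuracy, median accuracy, shuffled accuracy and p-value. Never pick the best run.

If only some seeds are significant, call the finding fragile. If all agree, the computation is stable, although that is not replication. Compare fixation counts and durations too, because instructions can change gaze without making it easy to classify.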